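Copper is used to strip sulfur from sediment extracts before pollutants are measured. Fine powder destroys some pesticides, so analysts expect similar damage from coarse, well-rinsed granules. Yet granules preserve them well in solvent, probably because they expose less surface. An expectation formed on one material misleads when a property behind it changes.

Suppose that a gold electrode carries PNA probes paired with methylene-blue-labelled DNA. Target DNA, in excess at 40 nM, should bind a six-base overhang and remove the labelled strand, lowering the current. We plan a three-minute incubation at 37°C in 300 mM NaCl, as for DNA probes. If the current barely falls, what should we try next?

Again, a figure has outlived a change of material, and will make the new one seem like the old.

| Part | Cleanup | Sensor |
|---|---|---|
| Source of expectation | Powder | DNA probes |
| Actual material | Granules | PNA probes |
| Overpredicted quantity | Pesticide loss | Displacement speed |
| Needlessly rejected | A gentle method | A working electrode |

The copper error is pessimistic, so the granules can simply be tried. Ours is probably optimistic, and calls for redesign.

**What to know:** In solution under these conditions, displacement from PNA does not level off at six toehold bases and 10⁶ M⁻¹s⁻¹, as all-DNA displacement does. It keeps accelerating through ten bases, and only then nears 10⁵ M⁻¹s⁻¹.

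**What to try:** Extend the overhang to ten bases, with a target that pairs with all ten. Budget about 10–30 minutes for 90% displacement at 40 nM. Electrodes may behave differently, so follow the current for at least an hour against a target-free control. If slow exchange is responsible, the longer overhang should give a faster decline.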